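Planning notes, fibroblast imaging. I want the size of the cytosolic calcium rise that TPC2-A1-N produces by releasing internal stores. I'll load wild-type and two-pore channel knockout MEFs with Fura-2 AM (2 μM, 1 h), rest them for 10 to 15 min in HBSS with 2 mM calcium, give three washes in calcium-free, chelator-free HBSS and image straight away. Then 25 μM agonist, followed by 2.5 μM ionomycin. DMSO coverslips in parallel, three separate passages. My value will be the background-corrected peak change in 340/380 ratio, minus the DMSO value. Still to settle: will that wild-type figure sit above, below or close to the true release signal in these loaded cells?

With extracellular calcium removed, a rise in the 340/380 ratio should come from internal stores, and subtracting DMSO takes out the effects of solvent and addition. At face value, the wild-type figure is the release signal.

The possible complication is that chelator-free HBSS still contains some calcium, roughly a few to ten micromolar after three good washes. That exceeds the roughly 100 nM in resting cytosol, so entry is possible, and any entry triggered by the agonist would survive the DMSO subtraction and push my figure up.

To matter, though, it would have to rival release during the peak. Bath calcium is roughly 200-fold or more below the usual 2 mM, and store-operated entry needs concentrations approaching the millimolar range to run strongly. It should be a trickle here, readily handled by the pumps. This is why store-depleted cells in nominally calcium-free medium normally show their entry signal only when calcium is added back. Imaging straight after washing also leaves little time for the stores to run down, so I expect no appreciable underestimate.

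The knockout will show how much of the response needs two-pore channels, and ionomycin will confirm that the cells still hold releasable calcium and the dye responds. I'll keep the washes as planned, without EGTA. The DMSO-subtracted wild-type peak should sit close to the true release signal in these loaded cells.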